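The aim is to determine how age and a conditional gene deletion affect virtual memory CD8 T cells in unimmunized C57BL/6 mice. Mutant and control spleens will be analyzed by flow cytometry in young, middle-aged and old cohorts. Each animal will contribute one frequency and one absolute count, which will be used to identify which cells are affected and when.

The conventional gate combines Ly49+ and Ly49− cells, which have different genetic requirements and age trajectories. Analyzing it alone could mask an effect or misattribute it. Because published results vary by laboratory, a pilot will determine the final gating.

The pilot will use a few animals per age and genotype, with extra animals beyond 20 months to allow for their wide variation. Anti-Ly49C/F/I/H (14B11) will occupy a separate channel. Live singlet CD8 T cells that are CD44hi CD122hi CD49dlo will be subdivided by Ly49, and Helios enrichment in a fixed aliquot will confirm the Ly49+ phenotype.

The Ly49+ share, f, will be measured individually. Ly49− frequency will be computed as gate frequency × (1 − f), and all populations will also be expressed per spleen.

Each contrast will be estimated both including and excluding Ly49+ cells. A change in direction, or a change in size that alters the interpretation, will count as material. Contrasts without such a change will use the conventional gate. For all others, every group will be split, and both fractions will be reported with the total.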